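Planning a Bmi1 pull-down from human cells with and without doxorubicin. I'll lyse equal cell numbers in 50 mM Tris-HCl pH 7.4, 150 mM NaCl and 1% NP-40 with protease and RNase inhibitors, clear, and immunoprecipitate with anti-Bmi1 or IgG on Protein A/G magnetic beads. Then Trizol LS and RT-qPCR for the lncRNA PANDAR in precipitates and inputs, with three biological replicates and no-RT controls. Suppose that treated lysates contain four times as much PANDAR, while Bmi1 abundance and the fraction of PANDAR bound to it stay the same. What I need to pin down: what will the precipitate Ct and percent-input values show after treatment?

Let's put 100 units of PANDAR in the untreated lysate and suppose, for illustration, that we recover 2 on the beads. After doxorubicin we have 400 units, and with the same bound fraction and recovery we collect 8. The precipitate and input have both risen fourfold, which is two cycles at near-perfect PCR efficiency. Percent input depends on the difference between their Ct values, after correcting for the input aliquot, so those shifts cancel.

Could unchanged Bmi1 limit what we collect? It could if PANDAR were filling the available binding sites, but then the bound fraction would fall, and we have specified that it doesn't. The antibody also faces the same amount of Bmi1 in each lysate, so we have no particular reason to expect different capture.

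We should also ask whether Bmi1 complexes pick up long nuclear RNAs indiscriminately. IgG measures sticking to beads and antibody, so it wouldn't fully reveal that. An unrelated nuclear RNA of similar length and abundance would help if we wanted to claim selectivity. For this prediction, though, stickiness would have to contribute substantially and change its fractional recovery with treatment. Ordinary background scales roughly with RNA abundance, so it preserves the relationship. We may simply see the IgG Ct fall by about two cycles too, if it is measurable, leaving enrichment over IgG similar.

After treatment, then, we expect the anti-Bmi1 precipitate Ct to be about two cycles lower, the input Ct to be about two cycles lower, and percent input to be unchanged. A precipitate Ct of 28 would become about 26, while our illustrative 2% recovery stays at 2%. We really do have four times as much PANDAR coming down with Bmi1, and its greater abundance fully explains that increase without any change in binding affinity.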